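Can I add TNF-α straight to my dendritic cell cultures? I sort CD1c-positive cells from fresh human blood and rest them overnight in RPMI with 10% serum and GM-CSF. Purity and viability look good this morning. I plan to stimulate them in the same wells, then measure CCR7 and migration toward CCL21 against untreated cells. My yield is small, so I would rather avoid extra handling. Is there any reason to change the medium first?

Yes, you can add it directly. A thorough wash matters when dendritic cells have been made from monocytes in GM-CSF and IL-4 and are then matured with TNF-α alone. In that setting, even traces of leftover IL-4 hold back CCR7, and IL-13 acts similarly. Your cells came straight from blood, and the only cytokine you supplied was GM-CSF. There is no IL-4 to carry over, so washing for that reason would only cost you cells.

Dilute the TNF-α in a little warm medium, mix it gently into the wells, and give the controls an equal volume of diluent. Harvest both groups together, count live cells and stain for CCR7. Load equal live numbers into the inserts, with CCL21 wells and medium-only wells for each treatment. Calculate specific migration as 100 × (cells reaching CCL21 − cells reaching medium) / cells loaded.

Keep the untreated group you planned, because blood dendritic cells mature somewhat in culture on their own. The difference between the groups will tell you what TNF-α contributed.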